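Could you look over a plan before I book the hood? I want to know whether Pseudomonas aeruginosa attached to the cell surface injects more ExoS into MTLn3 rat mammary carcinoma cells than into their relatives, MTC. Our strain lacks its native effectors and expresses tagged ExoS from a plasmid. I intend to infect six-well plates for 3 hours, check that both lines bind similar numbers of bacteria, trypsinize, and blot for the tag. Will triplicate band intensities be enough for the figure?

You will also need to count internal and external bacteria separately. These two lines can bind about equal numbers yet differ several-fold in both uptake and trypsin-protected ExoS, and the line that takes up more gives the stronger band. Trypsin spares whatever is inside a cell, however it arrived, so replicating the blot cannot establish surface injection.

Two-color staining is a workable way to get the counts.

1. Infect chamber slides of both lines alongside your plates. Start with 10^7 CFU/ml for 3 hours. Match the blot's medium, dose and duration as a precaution, though the benefit is unproven.
2. Label external bacteria with an antibody against lipopolysaccharide.
3. Fix, permeabilize and label all bacteria in a second color.
4. Leave some wells unpermeabilized. Every labeled bacterium there should carry both colors.
5. Score about 150 cells per condition, using several independent infections. Bacteria with only the second color are internal.
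6. Repeat for any other strain you blot, because ExoS itself alters uptake.

Now compare the MTLn3-to-MTC ratio of internal bacteria per cell with the same ratio for the bands. If the line with the stronger band consistently holds more bacteria, the blot is ambiguous, even at low counts. Internal bacteria might supply the extra ExoS, or higher host Rho/ROCK activity might raise uptake and surface injection independently. Both would give that pattern, so don't pick a cause or divide the band by uptake. Similar counts would argue against uptake as the explanation without proving injection, since internal bacteria might secrete different amounts in each line.

Label the axis "protease-protected, cell-associated ExoS." Claim a surface injection difference only if internal bacteria are essentially absent from both lines and binding and viability match. Otherwise, put the counts beside the blot and leave the route open.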